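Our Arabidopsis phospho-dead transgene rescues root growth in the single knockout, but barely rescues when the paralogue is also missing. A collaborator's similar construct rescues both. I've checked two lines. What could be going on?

My best bet is that your lines make too little protein: enough with the paralogue helping, but not without it. Two insertions can easily both be weak, and an extra T-DNA can trigger silencing. Compare root protein levels in both backgrounds, and if they're low, screen about ten more lines.

Next, your collaborator's construct may differ where it matters. A stronger promoter can mask a defect, your tag could impair function, or they may have mutated fewer sites. Compare maps and knockout alleles, and grow their seeds beside yours.

Finally, phosphorylation may really matter once the paralogue is gone. The deciding control is your wild-type construct in the double at matched expression. If it rescues, the mutations are responsible. If it also fails, try an untagged genomic version with the native promoter.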